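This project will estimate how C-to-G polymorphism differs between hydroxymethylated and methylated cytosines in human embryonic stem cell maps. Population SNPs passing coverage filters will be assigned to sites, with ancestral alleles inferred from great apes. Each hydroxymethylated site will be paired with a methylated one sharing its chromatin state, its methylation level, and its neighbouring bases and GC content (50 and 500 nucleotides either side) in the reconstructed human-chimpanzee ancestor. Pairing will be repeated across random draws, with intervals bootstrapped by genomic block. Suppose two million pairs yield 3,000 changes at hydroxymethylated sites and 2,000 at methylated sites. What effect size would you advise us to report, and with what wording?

Report a ratio of 1.5, meaning that C-to-G polymorphism is 50% more frequent at hydroxymethylated sites, and give the absolute frequencies alongside it. Suitable wording would be: "C-to-G polymorphisms occurred at 0.15% of cytosines hydroxymethylated in human embryonic stem cells, compared with 0.10% of methylated cytosines matched for chromatin state, methylation level and ancestral sequence context (ratio 1.50; 95% block-bootstrap interval, X to Y)."

The estimate follows from 3,000 and 2,000 changes over equal denominators of two million sites, an excess of about 0.5 changes per thousand sites. Counting error alone gives a rough 95% interval of 1.42 to 1.59. Your block bootstrap may be somewhat wider because neighbouring sites are not independent, and that is the interval to publish. Take the point estimate as the average across the random pairings.

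One might ask whether matching on the reconstructed ancestor gives a different answer from matching on the present-day reference. To matter, the choice would have to change the context of many sites, and do so unequally between the two classes. The human sequence differs from that ancestor at roughly 0.6% of positions, which is less than one base in the smaller window and about six in the larger. GC content therefore barely moves, the immediate neighbours are nearly always identical, and both classes are treated in the same way. This could not plausibly create a 50% excess. The ancestral sequence is also a sensible choice, since it approximates the background on which the mutations arose.

The matching deals with the main competing explanations, namely local sequence, chromatin state and degree of methylation. "Associated with" is the right verb for a comparison of mapped marks with population variation, and the 1.5-fold association can be stated with confidence.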